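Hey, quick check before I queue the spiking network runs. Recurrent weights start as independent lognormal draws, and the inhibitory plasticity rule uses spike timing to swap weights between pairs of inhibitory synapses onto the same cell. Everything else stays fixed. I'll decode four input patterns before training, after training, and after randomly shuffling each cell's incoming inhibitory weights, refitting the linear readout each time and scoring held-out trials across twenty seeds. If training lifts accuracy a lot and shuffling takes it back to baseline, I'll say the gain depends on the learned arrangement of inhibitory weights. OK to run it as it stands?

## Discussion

The claim is about arrangement, so I first want to know whether training can change anything else. Ordinary inhibitory plasticity changes total inhibition and the weight distribution, which would complicate things. Here the rule only swaps weights between synapses onto the same cell, so each cell keeps exactly the same set of incoming inhibitory values, including its sum and its few very large weights. Only their assignment to presynaptic partners can change.

Could the shuffle do extra damage, beyond undoing learning? It could if the starting network had built-in structure, such as weights tied to distance or presynaptic identity. But the weights begin as independent draws, and with a common lognormal for the inhibitory synapses, every permutation within a cell is equally likely. Shuffling the weights among the existing synapses therefore gives a network statistically equivalent to the untrained one. A return to baseline is expected by construction, so it serves mainly as confirmation that nothing else carried over, while the training gain supplies the main evidence.

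Firing rates might change when strong weights move onto more active interneurons. That would still be a consequence of arrangement, and the proposed sentence doesn't claim a particular mechanism or that precise spike timing is necessary.

On the measurement side, a stale decoder could make the shuffled network look artificially bad, but the readout is refitted each time. Held-out trials deal with overfitting, and twenty seeds should comfortably separate a large gain from a lucky initialization or shuffle.

I am confident that the design supports the conclusion as worded. Yes, queue it as it stands.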